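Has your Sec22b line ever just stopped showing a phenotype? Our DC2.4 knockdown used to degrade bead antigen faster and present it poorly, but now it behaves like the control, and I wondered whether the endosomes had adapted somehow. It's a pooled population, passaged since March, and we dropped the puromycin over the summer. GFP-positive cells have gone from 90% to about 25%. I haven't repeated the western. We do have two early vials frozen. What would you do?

I'd thaw one of the early vials. A fall from 90% to 25% GFP-positive cells strongly suggests that cells with little or no knockdown have taken over, or that the vector has been silenced. Both are common in pools kept without selection, and with three quarters of the cells probably behaving normally, you would barely see a phenotype. There is no need to invoke endosomal adaptation yet.

Let the thawed cells recover for about 48 hours, then restore puromycin at your original concentration. If that is uncertain, run a kill curve from 1 to 10 µg/ml on parental DC2.4 cells and use the lowest dose that kills them all in three days. Leave the second vial frozen, test for mycoplasma, and bank ten or more vials as soon as you have confirmed the knockdown. Bring up a control line of similar passage alongside.

The quickest check is a Sec22b western on the early cells, the current pool and the control, ideally with sorted GFP-positive and GFP-negative fractions of the current pool. You can also repeat the bead degradation assay and gate on GFP, provided your readout uses intact cells and a separate channel. If the positive cells retain both knockdown and phenotype, dilution is the answer. If Sec22b has returned even in those cells, hairpin expression has faded despite the marker. Only if Sec22b remains low and the phenotype is gone would I consider compensation, and first I'd check the beads and assay with the early cells.

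Should the vials disappoint, transduce afresh with two independent hairpins. Sorting or reselecting the current pool is a reasonable stopgap, but it may favour cells with weak knockdown. Include a hairpin-resistant rescue for key results, because Sec22b shRNA can have off-target effects.

From then on, maintain selection, check GFP at each experiment and return to frozen stock every four to six weeks. Treat the results collected since the summer as uncertain.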